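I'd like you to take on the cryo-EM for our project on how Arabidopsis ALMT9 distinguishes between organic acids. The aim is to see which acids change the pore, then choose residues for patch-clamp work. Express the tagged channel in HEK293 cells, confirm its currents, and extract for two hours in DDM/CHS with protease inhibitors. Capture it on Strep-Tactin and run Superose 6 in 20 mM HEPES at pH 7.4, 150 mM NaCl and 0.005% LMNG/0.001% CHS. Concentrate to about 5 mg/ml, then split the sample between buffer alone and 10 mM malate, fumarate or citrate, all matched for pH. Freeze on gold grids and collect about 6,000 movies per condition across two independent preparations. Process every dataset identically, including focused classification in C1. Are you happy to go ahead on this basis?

The comparison depends on the buffer-only channel having a pore that is free to respond, so I need to consider what could already be in it. Chloride permeates ALMT9 and might compete with the acids at 150 mM, but malate activates chloride currents, so having both present is appropriate. Citrate chelates divalent metals, though this buffer supplies none. HEPES carries a sulfonate, but I would expect weak binding at most, and pH 7.4 suits the cytosolic face.

CHS worries me more. It is there as a stabiliser, yet it is also succinate attached to a sterol, with a free carboxylate resembling those I want to compare. The sterol could lodge in a membrane-facing opening while that carboxylate reaches the basic residues of the pore. Although 0.001% is only about 20 µM, CHS partitions into the micelle around the protein, and two hours of extraction gives it time to displace native lipids. Even 10 mM soluble acid might not dislodge it.

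I can't be sure this happens, but it could give me four nearly identical maps, or a carboxylate density that sends me to the wrong residues. Independent preparations and identical processing would reproduce the artefact, while C1 classification would help only if enough particles escaped it. The currents offer no reassurance because they are recorded before the channel meets CHS. Removing it only at the sizing column could leave the bound molecules in place.

I would go ahead with CHS omitted from extraction onwards, using DDM and then LMNG alone. Since that may cost stability, I would first take a small batch through Superose 6 and a short buffer-only collection, looking for intact dimers and an interpretable pore before committing microscope time to all four conditions.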